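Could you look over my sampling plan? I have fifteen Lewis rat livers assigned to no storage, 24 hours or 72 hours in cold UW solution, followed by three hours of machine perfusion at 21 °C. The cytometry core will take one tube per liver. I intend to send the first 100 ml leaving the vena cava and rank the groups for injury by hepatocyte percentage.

Sampling the first washout is the natural choice, but it can reverse your stored groups. Severely injured livers give up intact hepatocytes later, so the 72-hour group may read several times lower than the 24-hour group.

Divert that 100 ml, recirculate about 400 ml for the full three hours, and prepare your one tube from the mixed reservoir before any fresh flush. Report 100 × hepatocytes / all nucleated cells, alongside absolute counts. This approach has had little validation, so check that the group order agrees with AST release.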